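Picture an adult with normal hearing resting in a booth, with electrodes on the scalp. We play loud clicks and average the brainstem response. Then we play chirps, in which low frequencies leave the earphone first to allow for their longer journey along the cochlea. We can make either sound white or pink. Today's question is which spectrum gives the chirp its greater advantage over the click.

Most people treat the chirp as a timing correction and pick pink, since it emphasizes the most dispersed frequencies. But that overlooks a cost: the response from the base gets smaller.

Why? Loud low frequencies excite the base too. A click makes that excitation coincide with the base's own frequencies, and a chirp probably pulls the two apart. Pink strengthens the stray drive, so the top band can lose about a third, against very little with white. Meanwhile, the apex gains a similar percentage either way. Expect white to win, even for wave V, and expect pink to do almost nothing for wave I.

Those sizes rest on thin evidence and may not hold near threshold, so check. Present clicks and chirps of equal energy and magnitude spectrum, unmasked and in matching noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Subtract neighboring conditions, align the resulting pairs, and integrate absolute amplitude around each wave. Then take 100 × (chirp − click)/click. Synchronization alone can never make that number negative.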